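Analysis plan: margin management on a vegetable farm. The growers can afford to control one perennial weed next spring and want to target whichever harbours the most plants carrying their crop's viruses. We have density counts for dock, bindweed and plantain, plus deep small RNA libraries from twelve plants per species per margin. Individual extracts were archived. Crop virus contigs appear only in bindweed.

Weeds will be ranked, for each virus, by density multiplied by prevalence. Prevalence will come from individual tests, because entering zero for dock and plantain would decide the ranking in advance. Viral small RNA yield reflects both virus abundance and host silencing, so a thoroughly infected dock pool could look empty. Bindweed's read count cannot tell us what was detectable in dock, or even in other bindweed.

1. We will list candidate viruses from all contigs and from local records, then check primers against our assemblies.
2. Every species and margin pool will undergo RT-PCR for every candidate, whatever its library showed. Runs will include positive and negative controls. Products will be sequenced, and unexpected positives re-extracted.
3. Every plant in an RT-PCR-positive pool will be tested separately.
4. We will divide positives by plants tested and carry the binomial interval into the ranking.

Until then, dock and plantain will be listed as having undetermined infection, and no weed will be recommended for removal. The ranking will describe infected plant numbers, leaving transmission to crops unmeasured.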